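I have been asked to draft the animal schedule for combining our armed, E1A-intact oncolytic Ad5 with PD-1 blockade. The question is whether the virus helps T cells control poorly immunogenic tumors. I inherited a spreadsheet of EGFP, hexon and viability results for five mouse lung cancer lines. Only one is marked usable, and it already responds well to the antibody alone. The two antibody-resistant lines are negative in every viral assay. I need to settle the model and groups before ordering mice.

A mouse line can be negative for EGFP, hexon and killing while still taking up this kind of virus and expressing E1A. It may even raise MHC I and CD80 and respond in an animal. My spreadsheet has no E1A column, so ordering now could mean abandoning the two models that best fit our question.

First I will reinfect all five lines and a permissive human control, starting with 0, 10, 100 and 1,000 PFU per cell. I need E1A blots at 24 and 48 hours, plus cells washed straight after inoculation to show carryover. Ambiguous bands will go to RT-qPCR with a no-reverse-transcriptase control. Genome qPCR is tempting, but it would also count particles stuck outside the cells.

Any line making fresh E1A goes back among my candidates. I will cross one off only if it has none at 1,000 PFU per cell and the human control works.

Next I will track reporter, payload, hexon and viability through day four. Those results limit my claims, since a line that makes no payload cannot test its activity.

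While E1A is detectable, I will stain for MHC I and CD80 at roughly 100 PFU per cell, analyzing live cells with no EGFP gate. Across three independent experiments, I will calculate (treated median − background) / (mock median − background).

The first mouse order should then cover a pilot in immunocompetent hosts, ideally with an E1A-positive, antibody-resistant line. It needs vehicle, live virus, UV-inactivated virus and unarmed vector, with CD8 depletion to test immune dependence. I will begin with five intratumoral doses of 7.5 × 10^8 PFU.

I cannot skip that pilot, because this reasoning rests on a single line and backbone, and E1A has not been shown to cause the immunity. I will schedule the antibody combination once the pilot supports the model.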